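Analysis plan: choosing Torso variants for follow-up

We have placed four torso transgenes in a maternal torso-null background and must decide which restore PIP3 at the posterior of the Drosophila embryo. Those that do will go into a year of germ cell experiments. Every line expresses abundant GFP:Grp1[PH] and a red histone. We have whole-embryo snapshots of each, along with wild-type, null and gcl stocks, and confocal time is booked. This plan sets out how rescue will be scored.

Strongly expressed GFP:Grp1[PH] can remain enriched at both poles, and even spread, without Torso signaling. It may bind other phosphoinositides when PIP3 is scarce, although this is untested. Pole-to-trunk ratios from our snapshots could therefore make an inactive transgene look like a rescue. We will score individual pole buds in movies aligned on mitosis.

1. We will glue embryos posterior end down and use a 60× oil objective to collect 20 µm stacks from the coverslip, in 1 µm steps, every 30 seconds.
2. Cycle 10 metaphase will be time zero, and each movie must include the preceding 300 seconds.
3. We will segment buds and nuclei in three dimensions. Cytoplasm will be the eroded bud minus its nucleus. Membrane will be the dilated bud minus the eroded bud, with radii covering the visible rim, keeping pixels above 105% of mean perinuclear cytoplasm.
4. Using raw intensities, we will divide each bud's mean membrane by its mean cytoplasm, then average buds to give one value per embryo per frame.
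5. We will plot full time courses and compare embryos at metaphase by Mann–Whitney test.

The test time is fixed in advance because Germ cell-less already degrades Torso in wild-type buds, leaving little signal to lose. Nulls should read lower at metaphase but may match wild type 150 seconds earlier. That expectation rests on one sensor and few embryos, so a separate pilot will check the timing, including for the variants.

We will score rescue only if nulls fall below true wild type. Embryos from gcl mutants will provide the high control, while gcl heterozygotes, whose ratios are elevated, cannot serve as baseline. We will vary the 105% cutoff, which can compress differences, and process a general membrane marker identically, since a matching change would suggest geometry. Variants that raise the ratio above the null toward wild type will advance, with all ratios treated as relative.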